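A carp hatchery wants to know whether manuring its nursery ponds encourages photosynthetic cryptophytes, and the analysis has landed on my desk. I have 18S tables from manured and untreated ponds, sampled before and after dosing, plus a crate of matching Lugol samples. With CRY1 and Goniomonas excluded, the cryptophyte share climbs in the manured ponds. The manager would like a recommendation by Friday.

A quick answer would credit the manure with growing algae when it may have grown colorless flagellates. Manure feeds bacteria, and hence their grazers. Some cryptophytes that lack visible chloroplasts seem to be classified with photosynthetic genera, so dropping the two familiar heterotrophic groups leaves either explanation open.

I will base the recommendation on the crate. For every pond and date, I will settle a known volume, count the cryptophytes that contain chloroplasts and measure them. Multiplying each taxon's cells per milliliter by its mean cell volume, then adding the taxa, gives the biovolume. I will compare its change in manured ponds with its change in untreated ones. Calibrating reads against a few bottles would fail, since treatment could itself alter the plastidic fraction.

There is little evidence on how widespread the hidden cells are. To find out for these ponds, I can collect fresh samples for CARD-FISH with general cryptophyte and CRY1 probes and score chloroplast fluorescence. If counting runs past Friday, I will report the reads as plastidic and aplastidic cryptophytes combined and hold the recommendation.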